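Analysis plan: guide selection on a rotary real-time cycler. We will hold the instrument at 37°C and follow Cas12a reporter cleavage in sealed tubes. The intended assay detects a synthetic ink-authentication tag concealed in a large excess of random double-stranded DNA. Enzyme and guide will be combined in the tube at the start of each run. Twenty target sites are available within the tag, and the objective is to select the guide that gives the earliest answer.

The usual analysis ranks guides on pure target, which wrongly assumes that the concealing DNA will delay them all equally. Random DNA slows some AsCas12a guides severalfold more than others and can reverse their order. Reading the reaction in a cycler leaves that chemistry unchanged.

We will first shortlist sites whose seeds, spacer positions one to eight, are purine-rich and low in GC, excluding strongly folded spacers. Purine-rich seeds are generally less affected than pyrimidine-rich ones, but they vary enough that sequence alone will not decide the selection.

Each candidate will have three tubes with the concealing DNA at its working concentration and three without, plus matching no-target controls. Guide and tag will go in last. Fluorescence will be acquired each minute for 16 hours.

The primary outcome will be the half-time with concealing DNA, defined as the first time the control-subtracted signal exceeds half its maximum. Dividing this by the half-time on pure tag will give the slowdown, a secondary outcome. We will select the guide with the lowest mean primary outcome.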